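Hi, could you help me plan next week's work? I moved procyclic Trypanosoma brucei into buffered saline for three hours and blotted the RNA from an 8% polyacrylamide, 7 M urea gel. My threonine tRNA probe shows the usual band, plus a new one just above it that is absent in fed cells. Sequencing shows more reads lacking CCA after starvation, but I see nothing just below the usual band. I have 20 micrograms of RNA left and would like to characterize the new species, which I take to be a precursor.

Test that new band's 3′ end first, because it is probably the CCA-less tRNA your reads detected. Under your conditions, this threonine tRNA runs more slowly after losing those three nucleotides, so position is a poor guide to length.

Deacylate an aliquot, then ligate an adapter with a splint that pairs only with a complete tail. Include a reaction without ligase. The usual band should shift while the new one stays. Incubate another deacylated aliquot with CCA-adding enzyme, which should bring the new band down. Pursue precursors with leader and trailer probes if it resists repair.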